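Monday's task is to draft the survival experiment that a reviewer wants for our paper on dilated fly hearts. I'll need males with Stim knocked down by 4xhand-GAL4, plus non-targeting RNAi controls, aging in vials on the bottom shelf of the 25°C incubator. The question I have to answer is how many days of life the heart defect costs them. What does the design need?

Ordinarily I'd age intact flies and blame the whole gap on the heart, but that would inflate my answer. This knockdown also blisters or tears many flies' wings, and carrying them causes much of the early death in males. Removing the wings should take away over half the gap, leaving about 12 days. That alone won't prove the remainder is cardiac, so I also need tinC-GAL4, which spares the wings. I'll clip knockdowns and controls on eclosion day for both drivers, and compare each knockdown with its own clipped control before crediting the heart.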